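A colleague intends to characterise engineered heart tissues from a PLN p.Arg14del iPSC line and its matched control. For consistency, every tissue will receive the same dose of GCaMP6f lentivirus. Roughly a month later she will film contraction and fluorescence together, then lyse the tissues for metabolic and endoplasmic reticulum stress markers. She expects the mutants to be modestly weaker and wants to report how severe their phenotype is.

The plan needs one major revision, which is to keep some tissues of each genotype free of the sensor. An equal dose looks fair, but its effects are unequal. Sustained GCaMP6f boosts mutant force and reduces several of the stress markers she wants to measure, whereas controls may even weaken slightly. The mild phenotype she expects could therefore appear partly because of her reporter.

She should divide both lines into untransduced and transduced arms within each of several independent differentiations. Eight tissues per arm per batch is a reasonable opening number. Post deflection should be recorded on a single rig at the same age, pacing rate and bath Ca²⁺, so that differences in setup cannot pass for effects of the sensor.

Her headline figure should be 1 − (mean mutant force / mean control force), calculated from the untransduced arms, and her lysates should come from those arms too. The fluorescence recordings remain useful as a description of sensor-expressing tissue. With that split written into the protocol, the work should go ahead.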